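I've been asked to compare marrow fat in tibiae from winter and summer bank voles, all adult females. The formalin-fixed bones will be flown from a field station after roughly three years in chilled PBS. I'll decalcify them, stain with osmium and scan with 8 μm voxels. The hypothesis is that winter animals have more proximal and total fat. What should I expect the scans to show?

Any prediction has two parts: what the animals laid down, and how much of it is still there after the shelf and the aircraft. When a casing gives way, whatever drains out is simply absent from the measurement. The error runs downward, and it looks like an ordinary low value.

The casing here is a thin cortex. In mouse tibiae stored for years and flown, it can tear in the proximal shaft and let marrow out, possibly because of that handling. Proximal and total fat drop, with distal fat unchanged. I don't know that vole bones do this, or that they'd fail in the same place. If they do, I'd expect some oddly lean proximal shafts above well-stained distal ends. Ruptures in winter bones could erase a true seasonal rise, and ruptures mainly in summer bones could manufacture one.

So I can't accept a bone on its distal staining. Before outlining anything, I'll mask the season and follow the cortex through every cross-section, recording splits with missing or protruding marrow. If all the walls are whole, the standard analysis stands. Otherwise I'll compare ruptured with intact bones within each season, proximally and distally, which should show whether voles follow the mouse pattern. I'll test the seasonal hypothesis for proximal and total fat on the intact bones.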